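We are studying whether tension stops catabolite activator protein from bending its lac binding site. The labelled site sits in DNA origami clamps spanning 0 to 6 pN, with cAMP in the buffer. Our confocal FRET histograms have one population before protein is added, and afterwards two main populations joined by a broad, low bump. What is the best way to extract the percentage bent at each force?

Origami and protein together can generate mid-range FRET events unrelated to bending, and protein-free samples cannot expose them. Start by recording your labelled lac duplex, unmounted, with protein under identical conditions. If the bump vanishes, check that it persists in clamps at every force and with other sites and proteins. Only then fit it as a nuisance Gaussian, locking its area to the value from well-resolved, normalised histograms. Percentage bent is 100 times the bent area divided by the bent plus unbent areas. If either check fails, investigate the bump before constraining it.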